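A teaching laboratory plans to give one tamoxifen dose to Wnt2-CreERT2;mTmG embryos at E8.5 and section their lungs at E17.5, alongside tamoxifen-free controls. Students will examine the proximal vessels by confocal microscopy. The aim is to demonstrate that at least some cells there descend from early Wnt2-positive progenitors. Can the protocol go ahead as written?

A short treatment is being used to mark a population, and some members will escape it. Such omissions shrink the population's apparent contribution, as when a fluorescent reporter leaves some chicken dendritic cells dark and they go uncounted.

Omissions are to be expected here. With this driver, mTmG often labels over tenfold fewer cells than R26R-EYFP, enough to make a true capillary contribution disappear from view.

To do damage, however, the missing cells must enter the conclusion, through either a proportion or a claim of absence. This exercise claims only "at least some", in a compartment that mTmG is known to label. A green cell's ancestry is unaffected by how many of its relatives stayed red.

Run the protocol as written. Have students locate green cells in the proximal vessels, compare them with the planned controls, and record the contribution as present.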